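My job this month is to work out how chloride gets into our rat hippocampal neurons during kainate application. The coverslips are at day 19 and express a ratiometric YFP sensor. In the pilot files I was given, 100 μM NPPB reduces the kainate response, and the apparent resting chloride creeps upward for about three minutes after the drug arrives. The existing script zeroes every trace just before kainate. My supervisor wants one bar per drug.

That zeroing hides something I need to explain. I could call the creep acidification, but NPPB may be depolarizing the neurons and pulling chloride through pathways it leaves untouched. I will therefore plot baseline shift, peak above the settled baseline and recovery separately.

My first new experiment will compare NPPB alone in normal saline and in gluconate saline containing about 8 mM chloride, both with tetrodotoxin and matched vehicle. A creep confined to normal saline argues for entry from the bath. A creep in both sends me back to pH or optics. I want a pH indicator either way, as chloride removal can affect acidity.

Next comes current clamp with NPPB, kainate and the pair. This tells me whether the blocker depolarizes resting cells and whether kainate still excites them equally. Gramicidin recordings will show whether voltage sits positive to chloride reversal. If it stays below, passive entry is out.

I should word the conclusion cautiously, since the causal link is not established. Adding NPPB at a fixed holding potential would be my direct test.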